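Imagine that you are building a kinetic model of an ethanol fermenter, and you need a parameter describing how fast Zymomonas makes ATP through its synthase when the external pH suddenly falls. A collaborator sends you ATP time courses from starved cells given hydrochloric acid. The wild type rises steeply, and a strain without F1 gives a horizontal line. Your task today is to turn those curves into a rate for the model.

Notice that nobody has shown the starved mutant making ATP from anything. Cells without F1 can also lose much of their substrate-level ATP production, so that horizontal line has two possible meanings. Meanwhile, cells without FO can use glucose normally and still gain ATP after acid, although they have no proton channel. The evidence for these behaviors is narrow, and neither is explained. But if they apply here, fitting the difference between your two curves could inflate the rate and every prediction built on it.

So ask your collaborator for wild type and both deletions. Zymomonas is polyploid, so have them confirm that no wild-type allele survives. The mutants need oxygen and tolerate acid poorly, so all three should grow near pH 6 with matched aeration. Starve them for about three hours at 30 °C in 100 mM potassium phosphate, pH 6.9, with 2 mM magnesium sulfate.

Now comes the step that matters most. Move each batch into 10 mM phosphate and split it three ways. One portion gets HCl, titrated for a drop of 3.5 units, one gets a mock addition, and one gets glucose to 5 mM. Record ATP per biomass as well as fold change, since baselines may differ, and compute

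R(t) = [ATP(t) − ATP(0)]pulse − [ATP(t) − ATP(0)]mock.

Look at glucose first, because it needs no synthase. A mutant far below wild type is disqualified. With one that responds normally, take R(wild type) − R(mutant) after acid and fit its early slope as your provisional rate. Keep the mutant's residual rise as a separate, unexplained term. If neither qualifies, leave the parameter undetermined.

Finally, cross-check ATP hydrolysis in washed membranes, including wild type given 100 µM DCCD for 30 minutes to inhibit FO. Expect almost no activity without F1, and roughly half without FO or with DCCD. Remember, though, that hydrolysis cannot demonstrate synthesis, and that your new parameter does not establish oxidative phosphorylation in a growing fermenter.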